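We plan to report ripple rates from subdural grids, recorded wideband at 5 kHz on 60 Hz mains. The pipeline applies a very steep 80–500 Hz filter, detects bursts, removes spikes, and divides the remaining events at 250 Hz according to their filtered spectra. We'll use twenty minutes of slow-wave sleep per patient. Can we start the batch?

People often ask whether sampling is fast enough, and 5 kHz is ample.

The weak point is treating a filter's limits as a guarantee about whatever comes through. The shorter a burst, the broader its spectrum, so part of a slower burst really does lie within the passband. No amount of steepness removes that part.

On your grids, strong gamma bursts can trigger the detector, pass the spike test as true oscillations, and land in the ripple bin. That can inflate the ripple count by something like 30%, though your figure will be your own.

Change the labelling before you start, since events found at 80–500 Hz needn't peak there. Return to one second of wideband signal per event, without the band-pass. Deal with line noise first, or your mains could supply a false 60 Hz peak. Then compute a Stockwell transform and search from about 60 to 500 Hz at the envelope maximum, checking doubtful events against raw cycle spacing. Keep your 250 Hz split, add another at 80 Hz, and report everything beneath it as a separate gamma rate.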